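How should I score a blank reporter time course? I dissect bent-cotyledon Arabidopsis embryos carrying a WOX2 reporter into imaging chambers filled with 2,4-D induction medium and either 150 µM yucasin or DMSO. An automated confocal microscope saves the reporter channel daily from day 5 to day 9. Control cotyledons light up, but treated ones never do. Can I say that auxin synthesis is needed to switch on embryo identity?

Not yet, because dead cotyledons would also lack reporter signal. Embryos placed on yucasin straight after dissection can all die, and your DMSO chambers cannot reveal that. Until you confirm survival, score the run as inconclusive.

Set it up again, keeping every embryo for one day on solid B5 with 2% sucrose and 4.5 µM 2,4-D, without inhibitor. Then move them all into chambers containing that medium plus yucasin or matched 0.1% DMSO. Take brightfield images too, and note whether each explant grows or bleaches and arrests. You will not miss the onset, since weak cotyledon signal normally arrives on days 6–7.

With that first day of recovery, expect the signal to appear on 150 µM yucasin and then fade. This points to a role in maintaining embryo identity, although auxin from the first day or from residual synthesis could still help initiate it.

The lethality rests on one laboratory's unquantified observation. You can check it in your chambers by including a few directly exposed embryos.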